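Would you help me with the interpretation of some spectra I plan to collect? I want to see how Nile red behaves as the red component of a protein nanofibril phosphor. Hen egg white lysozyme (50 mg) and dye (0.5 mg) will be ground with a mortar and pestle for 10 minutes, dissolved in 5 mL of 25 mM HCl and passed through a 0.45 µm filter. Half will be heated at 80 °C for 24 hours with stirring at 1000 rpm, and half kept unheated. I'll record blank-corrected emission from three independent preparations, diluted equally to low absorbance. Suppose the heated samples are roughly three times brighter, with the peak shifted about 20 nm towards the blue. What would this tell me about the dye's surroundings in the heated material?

If my interpretation turned out wrong despite clean blanks and consistent preparations, which step would be responsible? I would first suspect the grinding, since both halves share it and fluorescence alone can't show that fibrils formed. But it would have to stop assembly almost entirely. Ten minutes by hand is mild beside 24 hours in acid at 80 °C, which itself unfolds and partly hydrolyses lysozyme, and those are the very changes that promote fibrils. With about 10 mg/mL protein and vigorous stirring, I expect abundant fibrils, and a dye load of at most 1% by mass is unlikely to prevent them.

Next I would suspect a change in the amount of emitting dye. Heating could disperse small, quenched Nile red aggregates that passed the filter, so some brightening may reflect more dye becoming bound as single molecules. That could account for a fair share of the intensity, but more emitters in an unchanged environment wouldn't move the peak by 20 nm. Splitting after filtration equalises the starting dye, and low absorbance makes reabsorption too small to explain the shift.

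I would conclude that the emitting Nile red occupies less polar, more water-shielded surroundings in the heated material, consistent with binding at hydrophobic sites in or on lysozyme fibrils. The blue shift is the stronger evidence, and the brightening fits reduced quenching by water, perhaps with more restricted motion. I wouldn't equate it with a threefold quantum yield or infer a particular binding site, and I would use microscopy to document the fibril shape.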